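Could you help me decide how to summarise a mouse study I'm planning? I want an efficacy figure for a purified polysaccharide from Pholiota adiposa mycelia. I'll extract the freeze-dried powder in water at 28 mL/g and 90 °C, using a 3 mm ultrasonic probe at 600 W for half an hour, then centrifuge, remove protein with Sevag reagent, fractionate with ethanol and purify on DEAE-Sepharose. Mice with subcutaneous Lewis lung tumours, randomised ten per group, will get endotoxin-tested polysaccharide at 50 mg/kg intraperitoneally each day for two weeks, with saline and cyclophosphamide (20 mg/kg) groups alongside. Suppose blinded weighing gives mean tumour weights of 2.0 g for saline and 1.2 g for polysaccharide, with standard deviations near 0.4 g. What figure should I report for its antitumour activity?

My first thought is about the extraction. Half an hour at 600 W through a narrow probe is harsh, and cavitation can shorten polysaccharide chains, which may raise or lower their activity. But for that to invalidate the figure, I would have to be making a claim about the intact polymer in the mycelium. The mice receive the purified material after sonication, so any chain breakage is already part of the product being tested. It could matter when comparing extraction methods, but it cannot make this preparation's measured effect wrong.

I also wonder whether something else in the injection could slow the tumours. Endotoxin is the obvious candidate with an intraperitoneal polysaccharide, but the material is being tested for it, and provided the level is low, that explanation has little force. Ethanol fractionation and column purification should leave too little Sevag solvent to account for an effect this large.

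That leaves the arithmetic. The usual measure is the reduction in mean tumour weight relative to saline, which is (2.0 − 1.2)/2.0, or 40%. With ten mice per group and standard deviations of 0.4 g, the 0.8 g difference has a standard error of about 0.18 g, so it stands well clear of the noise.

I would report 40% tumour growth inhibition, with a 95% confidence interval of roughly 23 to 54%, for the ultrasound-extracted, purified polysaccharide at 50 mg/kg intraperitoneally daily for two weeks against subcutaneous Lewis lung carcinoma. Alongside it I would give the group means and standard deviations, the cyclophosphamide inhibition calculated the same way, and the preparation's molecular weight and endotoxin level.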